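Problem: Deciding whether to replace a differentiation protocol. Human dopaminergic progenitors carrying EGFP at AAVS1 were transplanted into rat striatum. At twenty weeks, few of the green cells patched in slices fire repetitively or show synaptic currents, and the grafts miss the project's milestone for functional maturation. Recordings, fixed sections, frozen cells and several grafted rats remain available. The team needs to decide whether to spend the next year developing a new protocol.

Possible cause: The recordings may have missed the best-developed neurons. EGFP can be silenced during neuronal differentiation, even at AAVS1. If that loss accompanies maturation, an adequate graft can fail a milestone assessed in green cells. Evidence for this bias is limited and qualitative, so measure it before changing protocols.

Action:

1. Verify that nearly all starting cells fluoresce, and differentiate a spare vial to look for fading.
2. Stain sections for human nuclear antigen or STEM121, together with MAP2 or NeuN and the immature markers SOX2 and DCX.
3. Mark human neurons with the green channel hidden, then grade them as bright, dim or negative. Calculate f, the fraction bright enough to target, for each rat. This is the essential count. Use native EGFP calibrated against live slices, since anti-GFP staining reveals cells invisible at the rig.
4. Compare visibility in mature and immature cells, at several graft ages if available. Poorer visibility in mature cells signals bias.
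5. In further recordings, include dim cells, note brightness and position in the core or host tissue, and use a red fill to confirm human and neuronal identity afterward.
6. Calculate the overall proportion meeting the criterion as p = f × v + (1 − f) × u, where v and u are the proportions in visible and invisible neurons. Without u, p lies between f × v and f × v + 1 − f, before sampling error.
7. Measure u by patching nonfluorescent cells in the graft and verifying their human origin.

Decision: If even the upper bound falls clearly below the milestone, silencing cannot explain the failure. If the bounds straddle it, wait for step 7. Dark neurons may also be immature, since human neurons develop slowly. Meanwhile, label the existing results as reporter-positive and note the possible exclusion of mature cells. Spontaneous currents alone cannot establish host input.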